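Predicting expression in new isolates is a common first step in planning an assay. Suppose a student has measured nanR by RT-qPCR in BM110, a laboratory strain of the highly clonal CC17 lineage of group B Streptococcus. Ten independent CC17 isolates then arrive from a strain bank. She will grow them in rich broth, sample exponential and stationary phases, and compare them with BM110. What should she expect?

She should expect about nine of the ten to exceed BM110 in both phases. Clonality suggests equal expression, but it says little about mobile genes. Some 90% of CC17 isolates possess SagCOH1II, a restriction-modification system that obstructs transformation and stimulates nanR transcription by methylating upstream DNA. BM110 lacks it and expresses nanR as though the system had been deleted. The trait that makes a strain convenient can thus make it unrepresentative.

To predict individual isolates, she should screen for intact system genes and verify that carrier DNA withstands an enzyme blocked by the methylation. Carriers should be high, and noncarriers should resemble BM110. Few natural CC17 noncarriers have been examined, so she should test that resemblance in her own data.

Before fixing dilutions, she should titrate cDNA from one strain of each kind. An F-fold increase lowers Cq by log2(F) cycles at full efficiency. Both controls belong in every run, with normalized expression compared by carriage and isolates serving as replicates. The prediction should not be extended to other genes.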